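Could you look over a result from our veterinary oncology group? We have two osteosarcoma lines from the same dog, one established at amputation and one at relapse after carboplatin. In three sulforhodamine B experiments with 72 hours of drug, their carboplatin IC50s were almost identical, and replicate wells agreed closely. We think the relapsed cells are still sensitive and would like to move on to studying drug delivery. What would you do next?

Your relapse line could still be substantially resistant. Carboplatin damages DNA slowly, and cells that will eventually die can remain attached for days, contributing protein to your signal. This is probably why curves that coincide on day three sometimes separate widely by day five. Replicate wells all share that bias, so their agreement cannot exclude it.

Before turning to delivery, expose both lines for 72 and 120 hours side by side, in three independent experiments. Seed lightly enough that untreated wells grow throughout, fix a spare plate at dosing, and add lower concentrations because the IC50s will probably fall.

Express each line relative to its own untreated wells on each day, then divide the relapse IC50 by the original line's IC50. If that ratio rises, use the spare plate to check whether unequal growth explains it, and confirm with colony formation after washout.

The evidence for this masking is narrow, and your plates will show whether it applies to these canine cells. If the later curves also coincide, report no detectable difference at either duration.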